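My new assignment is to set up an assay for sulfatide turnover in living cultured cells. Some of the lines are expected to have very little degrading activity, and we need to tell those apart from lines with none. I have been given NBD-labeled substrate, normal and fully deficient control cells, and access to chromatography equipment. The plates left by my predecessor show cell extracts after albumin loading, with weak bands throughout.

To see slow turnover, I need plenty of substrate inside the cells, and I need to collect the products wherever they end up. The old procedure falls short on both counts.

Albumin is a mediocre carrier for this lipid. Being anionic, sulfatide can travel with a cationic DNA transfection reagent, and FuGENE HD can put roughly three to four times as much into cells. Other reagents aren't necessarily as effective or as gentle. As for the fluorescent products, they largely pass into the medium, so that is where I will measure them.

For one subconfluent 35 mm dish, I will take up 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, blend it with 1.5 µL FuGENE HD, and pipette it into medium lacking phenol red. Loading takes 6 hours at 37 °C. Then come a wash and an 18-hour chase in fresh medium.

I will pass the collected chase medium through a conditioned C18 column, wash with 4 mM hydrochloric acid, and recover the lipids in chloroform/methanol (1:1). Once dried and redissolved, they go on a thin-layer plate next to NBD versions of sulfatide, galactosylceramide and fatty acid. The solvent is chloroform/methanol/acetic acid (190:9:1). Exciting at about 473 nm and reading at 537 nm should reveal bands down to roughly 10 fmol.

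The evidence for the uptake advantage is narrow, and the best complexing time, serum level and reagent ratio remain open. I will settle those in a small trial with albumin as the reference, judging by viability and cell-associated substrate per milligram of protein. Because that figure includes surface-bound lipid, I also want to see labeled perinuclear vesicles by microscopy.

Normal controls should release products, and deficient ones should generally release very little. Some cell types free the fatty acid without arylsulfatase A, so I will always check for galactosylceramide too.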